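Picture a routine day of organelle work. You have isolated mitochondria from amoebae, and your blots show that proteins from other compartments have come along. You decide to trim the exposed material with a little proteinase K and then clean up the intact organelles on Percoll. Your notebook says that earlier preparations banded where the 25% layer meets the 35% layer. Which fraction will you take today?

Put a 50% Percoll layer under your gradient, and expect to collect the digested mitochondria on top of it, one step below their old position.

You might reason that trimming so little protein changes nothing, or that shedding magnetic isolation beads makes the organelles lighter. Yet brief digestion can make intact Acanthamoeba mitochondria band denser, and beads do not decide which interface they reach. Probably, scraps of light membrane from other organelles cling to them like life jackets. Cut the protein straps and the mitochondria sink. That explanation has not been tested directly, and the evidence covers just one strain, so always spin an undigested portion alongside.

At the bench, mix stock Percoll with an equal volume of double-strength buffer, giving 50% Percoll in 0.28 M sucrose. Make the lighter solutions with isotonic buffer. Each tube gets 2 mL of 50%, then 2 mL of 35%, then 4 mL of 25%.

Wash away protease inhibitors and set your control aside. Digest the rest for 10 minutes at room temperature, at a dose titrated to cut surface proteins while sparing those of the intermembrane space. Chill it, add PMSF to 0.5 mM, and add two volumes of cold buffer with inhibitors. Pellet at 12,000 g for 6 minutes, resuspend gently, and load. Spin both tubes in swinging buckets at about 42,000 g for an hour at 4 °C.

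Now look before you collect. Expect the control at 25%/35% and the digest at 35%/50%. Draw about 2 mL from each main band with a needle through the wall, avoiding the lighter material, and save the other interfaces too. Add 12 mL of isotonic buffer to each and pellet at 15,000 g for 10 minutes.

Finally, blot both interfaces for mitochondrial and contaminant markers, and check integrity by protease protection or electron microscopy. Depth alone proves neither purity nor damage.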